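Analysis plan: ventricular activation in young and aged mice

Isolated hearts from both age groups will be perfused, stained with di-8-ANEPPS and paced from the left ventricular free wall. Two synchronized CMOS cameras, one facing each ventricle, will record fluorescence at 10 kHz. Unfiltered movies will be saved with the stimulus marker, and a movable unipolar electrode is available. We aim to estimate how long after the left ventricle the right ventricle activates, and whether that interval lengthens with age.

Upstroke shape will be checked before any interval is interpreted. The usual half-amplitude criterion assumes that each pixel sees one wavefront. During left ventricular pacing, pixels over the thin right wall often show a fast rise followed by a slower climb, probably from the septum beneath. The added amplitude makes the halfway crossing about 2 ms late, enough to create an entire apparent delay.

1. We will classify minimally filtered upstrokes as uniform, slow foot then fast rise, or fast rise then slow phase. Frames will not be binned in time, since that would hide the phases.
2. We will map these classes and flag regions where late activation coincides with the third shape.
3. We will retime every pixel from both cameras at the peak of its Savitzky–Golay derivative, using the shortest window that gives a stable peak. We will confirm that the peak falls on the initial fast phase.
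4. We will map half-amplitude time minus derivative time, then recalculate delays and velocities for each heart. Any delay that shrinks depends on the timing criterion. Retiming only roughly halves the error, so a remainder near 1 ms may still be artifact.
5. We will record unipolar electrograms over both ventricles and time their steepest downstrokes. Optical error will equal the mean time of the surrounding pixels minus the electrode time. It will be summarized by region and shape within each age group, because whole-heart averages dilute the bias. Uniform upstrokes should give errors near zero.

No fixed correction will be subtracted. The expected sizes rest on little evidence, the septal source is inferred, and our optics or differences in wall thickness may change the bias. Where electrical confirmation is missing, we will report both timings and will not attribute a 1–2 ms lag in two-phase regions to conduction.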